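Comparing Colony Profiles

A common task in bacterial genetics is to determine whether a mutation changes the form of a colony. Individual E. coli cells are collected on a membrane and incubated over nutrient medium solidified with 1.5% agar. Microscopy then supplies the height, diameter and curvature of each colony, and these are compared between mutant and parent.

Construct all strains in a ΔfliC background, and use that parent as the control. Although firm agar might seem sufficient to stop swimming, cells remain mobile on the membrane above it. Their movement produces asymmetric, variable colonies that obscure modest phenotypes. Without flagellin, colonies are reproducible and axially symmetric, and phase-variable adhesin genes can stay intact. Evidence is limited to K-12 on PVDF over M9 glucose, so verify symmetry and replicate agreement at 24 hours under your conditions. Avoid the deletion when studying motility or architecture that requires flagella.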